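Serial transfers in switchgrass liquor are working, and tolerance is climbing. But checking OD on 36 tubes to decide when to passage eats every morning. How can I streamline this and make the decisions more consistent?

I'd move to a fixed transfer schedule and read all 36 cultures on one plate, letting a spreadsheet make the calls. Use your existing records to choose an interval and dilution that most lines can manage, such as 1:50 every 48 hours.

- Sample into a 96-well plate in rack order, diluting into the linear range. Include blanks for each liquor strength, since the color differs.
- Set one rule. For example, transfer at 70% or more of the usual final OD, and otherwise hold until the next session.
- Raise the liquor by five percentage points after three consecutive passes, and step back after two misses.
- Log generations as log2 of final over starting OD, so lines remain comparable.
- Fill tubes weekly and refrigerate them, keep the previous passage as a backup, and freeze glycerol stocks every five transfers.

Run the rule alongside your own judgment for a week to tune it. If cultures sit in stationary phase for long, dilute more or shorten the interval to keep selecting for fast growth.

Some cultures can lighten biomass liquor and so read low. Yours may not, so during that week spin a few samples from your strongest liquor and compare the supernatants with their blank. If they match, keep the ordinary blanks. If they're paler, subtract a line's own supernatant reading instead before counting a miss.

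If the liquor is light enough, a photometer that takes your tubes directly removes sampling altogether. Deep-well plates and a multichannel pipette save the most transfer time, but change aeration and risk cross-contamination, so scatter uninoculated wells among the lines if you switch.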